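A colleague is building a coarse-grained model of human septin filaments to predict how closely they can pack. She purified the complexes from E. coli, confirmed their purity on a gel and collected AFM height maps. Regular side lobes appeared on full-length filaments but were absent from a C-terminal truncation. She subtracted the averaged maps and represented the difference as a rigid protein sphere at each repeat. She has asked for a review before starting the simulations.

The predicted packing depends on the size of those spheres, and the subtraction does not show that they are protein. It measures the deleted region together with anything that region carried. Septins can apparently bring host lipid through detergent lysis, salty washes and successive affinity columns, and such cargo would adopt the filament's repeat. The model could thus hold filaments apart with material picked up in bacteria. Carryover has been inferred from images and deletions, and its amount is unknown, so she needs to measure her own batches.

She can begin with the scans taken without added lipid. Protein occupies about 1.2 nm³ per kDa, so 25 kDa of tails would explain about 30 nm³. Lobes far larger after allowing for the tip are suspect, as are any that merge or flatten into layers 4–5 nm thick.

The essential step is a chloroform and methanol extraction of both constructs and a buffer blank. Mass spectrometry should cover phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and leftover detergent. She should then measure phosphorus in the washed organic layer, which excludes nucleotide, using standards for the detection limit and a lipid spike for recovery. The load per complex is:

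r = (sample phosphorus − blank phosphorus) / (fractional recovery × amount of complex)

All amounts are in moles, and cardiolipin counts twice because it has two phosphates.

If lipid turns up, she should wash immobilized protein with CHAPS before cleaving the tag, remove the detergent, and verify that r has fallen and the complex survives. New scans come next. Lobes that are lost on stripping and restored by lipid should not be modeled as protein. Any binding data used to tune the model also need low, matched r and a check that stripping leaves affinity unchanged.

The spheres are defensible if sensitive assays find nothing and the lobes keep a constant volume that fits the tails.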